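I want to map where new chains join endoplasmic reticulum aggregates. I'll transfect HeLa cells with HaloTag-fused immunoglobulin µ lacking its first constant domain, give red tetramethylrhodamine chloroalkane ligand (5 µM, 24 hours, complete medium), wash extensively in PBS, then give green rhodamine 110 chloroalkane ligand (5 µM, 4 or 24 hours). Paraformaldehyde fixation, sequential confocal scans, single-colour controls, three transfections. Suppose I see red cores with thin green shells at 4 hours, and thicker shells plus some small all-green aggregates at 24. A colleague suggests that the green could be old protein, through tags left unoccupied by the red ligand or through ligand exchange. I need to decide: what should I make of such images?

Let's first ask whether the red ligand could run out. One millilitre at 5 µM holds 5 nmol, or 3 × 10^15 molecules. If we generously allow roughly 300,000 cells with 10^8 tags each, ligand is still in hundredfold excess. This ligand enters cells and labels tags within minutes to tens of minutes, and we give it 24 hours. To build shells from old protein, a substantial population would have to refuse red all day, yet accept a similar green ligand within four hours. Any inaccessible tags should also lie mainly in the core, whereas our green is at the surface.

Could the ligands exchange? HaloTag forms a covalent ester with its ligand and is engineered not to hydrolyse it. We would need appreciable release within hours from a linkage that is effectively permanent over this experiment.

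Could red ligand linger after washing? Some may briefly label new chains, but it then competes with 5 µM green. That would slightly understate early growth, without turning old protein green.

We should therefore read the images as new chains adding to the outside of existing aggregates, with little mixing into the old cores over 24 hours. Thicker shells indicate continued deposition, and the small all-green bodies are most likely aggregates formed after the switch, provided optical sections through them show no red core. Your colleague's alternatives are very unlikely to explain this pattern.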